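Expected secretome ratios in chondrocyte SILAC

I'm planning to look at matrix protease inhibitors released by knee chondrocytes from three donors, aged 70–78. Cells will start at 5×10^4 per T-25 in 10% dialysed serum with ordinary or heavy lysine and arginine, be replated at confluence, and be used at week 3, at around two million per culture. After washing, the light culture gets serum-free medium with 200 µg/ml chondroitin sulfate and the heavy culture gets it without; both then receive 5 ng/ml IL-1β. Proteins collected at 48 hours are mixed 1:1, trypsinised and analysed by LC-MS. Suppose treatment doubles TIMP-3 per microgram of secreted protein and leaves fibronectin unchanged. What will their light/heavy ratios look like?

The treated culture is light and the control is heavy, so with equal amounts of protein mixed, light/heavy reports treated over untreated per microgram of secreted protein.

Any unlabelled protein remaining in the heavy culture would count as light and push the ratios upwards, so it matters how far labelling has gone. Growth from 5×10^4 to two million cells is a 40-fold expansion, or just over five doublings. Dilution alone leaves only about 2.5% of the original light protein, and three weeks of turnover lowers that further. Dialysed serum supplies very little free light amino acid, and the proteins collected after washing are largely newly made. Even with the full 2.5% left over, a true ratio of 1 would read as roughly 1.05 and a true ratio of 2 as roughly 2.08, shifts smaller than ordinary donor variation.

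Expect a light/heavy ratio of about 2 for TIMP-3, with its light peptide peaks twice as intense as their heavy partners, and about 1 for fibronectin.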